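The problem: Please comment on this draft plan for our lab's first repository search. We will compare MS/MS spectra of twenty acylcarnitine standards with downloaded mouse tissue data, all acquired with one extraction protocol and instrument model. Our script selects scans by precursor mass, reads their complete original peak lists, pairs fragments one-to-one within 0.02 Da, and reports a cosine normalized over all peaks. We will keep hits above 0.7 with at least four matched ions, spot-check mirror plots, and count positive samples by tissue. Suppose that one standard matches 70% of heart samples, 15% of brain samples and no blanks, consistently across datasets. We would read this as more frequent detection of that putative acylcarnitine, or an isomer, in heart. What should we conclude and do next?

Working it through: The molecules in your samples pass through one extraction protocol and one instrument model, so gross differences in method are an unlikely source of the contrast. Background contamination or general carryover should also appear in blanks, and one unusual batch would not repeat across datasets.

Each ion must next be selected for fragmentation, sometimes together with a neighbour. Brain lipids could suppress it, outcompete it for selection or add foreign peaks that lower its score. That would matter if you claimed a concentration ratio or absence from brain, but you claim only more frequent detection, which is what these data record.

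Your script then selects scans by precursor mass and reads their full peak lists. Had it retained only the expected fragments, unrelated spectra could have scored deceptively well. Here the unexplained peaks survive and count against the match, because the cosine is normalized over all of them. One-to-one pairing also prevents a single fragment from earning credit twice.

At scoring, the chemistry could still mislead. Acylcarnitines are known to share a strong fragment near m/z 85, which can dominate a cosine. However, that ion alone cannot supply four matches, and precursor selection constrains the mass of the attached acyl group. Your mirror plots should show whether the supporting peaks are convincing or just noise. Branching and double bond position will often remain unresolved, but the words “putative” and “or an isomer” already allow for that level of uncertainty.

Last, the hits become counts of positive samples, so repeatedly fragmenting the same compound in one run does not inflate the result. The direction also makes biological sense, since heart relies heavily on fatty acid oxidation and is rich in carnitine, although your conclusion does not depend on that expectation.

None of these possibilities defeats the claim as you have worded it, and I am fairly confident it will hold. Run the search and planned spot checks as drafted, and report that this putative acylcarnitine, or an isomer, was detected more often in heart than in brain, at 70% versus 15% of samples.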